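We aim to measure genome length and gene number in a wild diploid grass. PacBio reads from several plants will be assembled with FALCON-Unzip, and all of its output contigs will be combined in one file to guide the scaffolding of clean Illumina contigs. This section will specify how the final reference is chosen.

That guide would contain alternative haplotypes. Redundant guides can falsely duplicate most BUSCO genes despite clean contigs, an effect established with SSPACE-LongRead and pooled Supernova megabubbles in a weevil, though its size here is unknown.

We will therefore assemble one plant and take its primary contigs, a single pseudo-haplotype, as the reference. If duplicated BUSCOs, half-depth regions and length beyond that plant's k-mer estimate indicate remaining alleles, we will run Purge Haplotigs. We will reassess after purging and any scaffolding, and annotate the version meeting these criteria.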